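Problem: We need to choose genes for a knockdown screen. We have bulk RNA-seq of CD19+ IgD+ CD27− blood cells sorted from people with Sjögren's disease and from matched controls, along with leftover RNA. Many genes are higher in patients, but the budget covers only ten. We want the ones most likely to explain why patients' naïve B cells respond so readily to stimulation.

Possible cause of a misleading shortlist: Memory cells can fall inside this gate. If patients have more of them, memory genes will rank highly even when naïve cells are unchanged. Rerunning the sorting markers cannot expose this.

Remedy:

1. Before ranking, sequence each donor's B cell receptors from the leftover RNA, or reconstruct them from your reads.
2. Record isotype and mutations per sequence. Naïve receptors are IgM/IgD and essentially unmutated. One or two mutations do not establish memory, whereas around ten suggest it, even in IgM.
3. Compare the memory-like share between groups, remembering that plasmablasts inflate read fractions.
4. If it differs, refit expression with that share as a covariate. Favour genes that persist, and confirm doubtful ones in single cells.

For the screen itself, consider additional CD20, CD21 and CD24 gates only if you find contamination. They cost cells, have only computational support, are untested in autoimmunity and may leave the group imbalance intact. Laboratories report mixed purity, and your fractions may be clean, so let your own sequences decide.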